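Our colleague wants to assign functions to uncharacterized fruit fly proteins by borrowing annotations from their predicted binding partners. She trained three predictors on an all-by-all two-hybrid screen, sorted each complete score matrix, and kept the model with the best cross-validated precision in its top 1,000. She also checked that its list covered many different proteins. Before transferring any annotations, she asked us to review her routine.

The complete matrices include the cells that pair a protein with itself, and an uncharacterized protein cannot borrow an annotation from itself. Such cells can be tens of times likelier to be positive than the rest. Her winner may therefore excel at homodimers, even in a fresh assay, while supplying almost no usable partners. The coverage check cannot tell, because 1,000 self-pairs cover 1,000 proteins.

She should count the self-pairs in each model's top list and held-out hits. If all the lists contain few, precision will barely change. Otherwise, she must repeat the selection. That means deleting self-pairs and training pairs from the candidates, deleting self-interactions from the held-out positives, and refilling each list to 1,000. She can then recompute precision and the area under the precision-recall curve, scoring homodimers separately.

She should also compare the survivors with a ranking by the product of the two proteins' training degrees, since a model may merely favor hubs. Annotations should come from the model that leads on different proteins, with each protein excluded from its own row.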